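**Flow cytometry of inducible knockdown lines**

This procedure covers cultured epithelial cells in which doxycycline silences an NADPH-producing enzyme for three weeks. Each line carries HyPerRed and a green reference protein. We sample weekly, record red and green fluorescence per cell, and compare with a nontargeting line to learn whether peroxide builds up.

1. Run sensorless cells at every harvest, adding a harvest near day five. Extended redox disruption may extinguish the sensor more than time in culture does, and dividing background by green gives a meaningless low ratio. Evidence is limited and comes from fly tissue, so check each line.

2. Challenge an aliquot of every line at every harvest. This matters most, because a working sensor in controls says nothing about knockdowns. Start with 600 µM peroxide, then 10 mM pyruvate, on permeabilized cells. Look for a rise and fall.

3. Count red-negative cells per line before gating, and report them as unmeasurable. Silently excluding them could discard the most affected cells, while including them could imitate low peroxide.

4. Compare only harvests at which all lines remain detectable and responsive. Check pH, which also alters brightness.

5. Fix cells at week three and stain for 4-hydroxynonenal in a free channel, normalized to a stable counterstain. This measures lipid damage even after sensor failure. Darkness itself cannot serve as a stress score.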